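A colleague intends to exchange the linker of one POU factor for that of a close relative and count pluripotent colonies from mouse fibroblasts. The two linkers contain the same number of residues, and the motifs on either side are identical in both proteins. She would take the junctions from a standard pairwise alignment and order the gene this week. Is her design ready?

Alignment can mislead when the donor's neighboring basic motif is longer than the recipient's, because a motif residue may travel with the linker. One arginine imported that way essentially inactivates the otherwise partly active mouse Oct4 chimera bearing the Oct6 linker.

Her proteins, however, have matching motifs and equally long linkers. The standard alignment already pairs both ends of each motif, so treating the motifs as whole units would give exactly the same cuts, with nothing extra carried over. She should order the gene as designed.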